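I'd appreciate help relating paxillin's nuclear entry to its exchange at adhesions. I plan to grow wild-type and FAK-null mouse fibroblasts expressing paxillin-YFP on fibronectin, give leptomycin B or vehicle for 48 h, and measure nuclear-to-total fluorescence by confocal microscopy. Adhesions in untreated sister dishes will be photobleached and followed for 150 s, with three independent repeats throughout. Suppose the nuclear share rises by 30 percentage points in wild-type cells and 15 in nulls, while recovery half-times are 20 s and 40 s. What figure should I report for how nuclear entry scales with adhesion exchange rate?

I'm tempted to pair twice the exchange rate with twice the nuclear gain and call them proportional, but I need to ask whether that gain measures a rate. Leptomycin B blocks export within roughly an hour, and shuttling proteins typically accumulate over minutes to hours. By 48 h, I'd expect the nuclear share to reflect the available pool, retention and protein turnover, in arrested or dying cells. Very different import rates could give the same endpoint.

Could the drug also alter adhesion exchange? It can't affect your untreated photobleaching dishes, though after two days they may poorly represent the treated cells. That mismatch is secondary, since matching them would still leave you without an entry rate.

I also notice that FAK loss changes spreading, signalling and paxillin phosphorylation, so two genotypes cannot isolate the effect of exchange.

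I wouldn't report a scaling figure. I'd report that nulls show half the exchange rate (about 0.017 versus 0.035 per second, assuming single-exponential recovery) and, separately, half the nuclear gain at 48 h. To relate the processes, measure initial accumulation slopes every few minutes after adding the drug, photobleach adhesions in that same window, and vary exchange several ways within one cell background.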